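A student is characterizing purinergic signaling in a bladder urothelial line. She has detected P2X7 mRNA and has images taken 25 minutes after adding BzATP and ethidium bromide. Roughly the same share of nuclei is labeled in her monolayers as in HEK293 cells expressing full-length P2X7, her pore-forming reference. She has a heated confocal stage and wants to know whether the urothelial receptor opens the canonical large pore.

**1. Do her images answer the question?**

They do not. The canonical pore passes cations up to roughly 900 Da, but ethidium can also enter less permeable cells. Two cultures can therefore look alike with ethidium although only one admits a bigger dye. A single time point also hides whether one started later.

**2. What experiment should she run?**

Above all, she should follow both ethidium bromide (394 Da as the salt) and TO-PRO-3 (671 Da as the salt) over time.

- She prepares parallel wells for each dye and cell type with vehicle, agonist, and agonist plus a selective antagonist.
- She verifies activation through a calcium rise that depends on extracellular calcium and shrinks with the antagonist.
- She images every few seconds for 20 minutes or more at 37°C, holding pH steady. She excites ethidium at 543 nm and TO-PRO-3 at 633 nm, collecting near 605 and 661 nm respectively.
- She thresholds each dye at its vehicle mean plus three standard deviations, then reports positive percentages and onset times. She discards shedding cells, which can stain without a pore.
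- She watches for blebbing, then measures caspase-3 activation and viability at about 20 hours.

**3. How should she interpret the outcome?**

Antagonist-sensitive entry of both dyes supports the canonical pore. If the reference excludes TO-PRO-3, the assay needs troubleshooting. If only her line excludes it, she reports ethidium permeability with no detectable large pore under those conditions, and extends or strengthens stimulation to test for slow entry.

When the dyes disagree, she should also seek truncated receptors by splice-junction PCR and with an antibody that does not need the C-terminus. She should retest differentiated cultures, where receptor forms and permeability may change.

Evidence for this dye pattern is narrow, its link to truncation is correlational, and ethidium's route is unknown. The dyes also differ in charge, so she cannot infer an exact size cutoff.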